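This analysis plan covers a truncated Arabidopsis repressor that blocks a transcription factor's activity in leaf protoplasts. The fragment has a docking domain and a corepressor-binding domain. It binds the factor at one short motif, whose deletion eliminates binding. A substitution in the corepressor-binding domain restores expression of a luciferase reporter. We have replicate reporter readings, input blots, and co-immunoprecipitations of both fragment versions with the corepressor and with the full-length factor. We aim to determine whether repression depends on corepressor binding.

A hasty report could credit the corepressor when the mutant had simply lost its hold on the transcription factor. Where a fragment grips its target at two sites, even a positive pull-down with the full-length target leaves that possibility open, because one contact can conceal loss of the other. Here binding depends on one motif, and nothing remains when it is deleted. The full-length pull-down therefore tests the relevant contact, and the standard analysis applies.

1. We will check the input blots for comparable amounts of intact wild-type and mutant fragment. A scarce or degraded mutant could fail to repress for that reason alone.
2. We will confirm that recovery of each partner with the wild-type fragment exceeds the background in the control precipitation.
3. We will compare recovery of the full-length factor between the two fragments, allowing for input and the amount of fragment precipitated, on unsaturated exposures.
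4. We will assess corepressor recovery in the same way to verify that the substitution disrupts the intended interaction.
5. We will divide each luciferase reading by its transfection control, then express it relative to the factor-only sample from the same protoplast preparation. Independent preparations will serve as replicates, and we will report the difference between fragments with a confidence interval.

If the mutant is expressed normally, retains the factor, and loses both corepressor binding and repression, we will conclude that the results support a requirement for corepressor binding. If factor binding also falls, we will report both defects without choosing between them. No further deletion constructs are needed to interpret this control.

We will describe the binding results as association in overexpressing protoplasts, since these blots neither measure affinity nor demonstrate direct contact.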